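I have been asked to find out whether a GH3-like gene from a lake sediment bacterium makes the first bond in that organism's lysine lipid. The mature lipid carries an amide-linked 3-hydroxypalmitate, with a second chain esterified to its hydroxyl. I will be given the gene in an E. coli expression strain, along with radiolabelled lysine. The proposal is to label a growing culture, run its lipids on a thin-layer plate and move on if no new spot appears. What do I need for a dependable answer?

A blank plate would not let me drop this gene. OlsH, an ornithine-acylating GH3-like enzyme, can make nothing detectable in living E. coli yet is clearly active in supplemented lysate. That cellular negative is thinly documented, and a shortage of free fatty acid is only one possible explanation. My enzyme may behave differently, so I will run cells and lysate side by side.

I am tempted to supply just 3-hydroxypalmitate, but OlsH gives a far weaker signal with hydroxy acid than with ordinary saturated acids. I need palmitate too.

1. I will prepare extracts of the expression strain and an empty-vector control at 1.5 mg/mL protein.
2. For each acid separately, I will dry 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100, then sonicate for 20 minutes in 10 µL of 1 M Tris, pH 7.9.
3. I will bring this to 200 µL, containing 100 µL extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM labelled lysine. Two extracts and two acids make four tubes. Raising both ATP and MgCl₂ to 10 mM boosts OlsH, so I can try that if my signal is faint.
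4. After 30 minutes at 30 °C, I will do a Bligh–Dyer extraction and look by thin-layer chromatography for labelled lipid that the control lacks.
5. I will confirm any hit by LC-MS of pooled unlabelled reactions, or by deleting the gene in the sediment bacterium.

A strong palmitate spot would show activity without identifying the natural substrate. If the cells give an identified product absent from the control, I can keep working in cells. If only lysate does, I will continue there with the acid that gives more signal. If neither acid works, I will check soluble expression, try other substrates and run a known active enzyme before giving up on the gene.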